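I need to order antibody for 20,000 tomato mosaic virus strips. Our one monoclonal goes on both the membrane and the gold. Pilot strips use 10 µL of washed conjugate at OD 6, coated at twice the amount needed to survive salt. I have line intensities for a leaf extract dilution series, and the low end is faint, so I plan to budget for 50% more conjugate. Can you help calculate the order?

Your intensities come from virus that binds gold first and is then caught through whatever epitopes remain. Heavier coating or extra conjugate can thus reduce signal, despite washing and a multivalent capsid.

Settle the dose before ordering. Cross 0.5, 1, 1.5, 2 and 2.5 times the minimum stabilizing loading with OD 0.5, 1, 2, 4, 6 and 8, using 10 µL and duplicate weak and healthy extracts. Labs find differing optima, from around OD 0.5 to a background-limited 4–6, so measure yours.

For the strongest stable condition with clean blanks, order loading (µg/mL at OD 1) × OD × 0.010 × 20,000 µg, plus striping antibody and losses.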